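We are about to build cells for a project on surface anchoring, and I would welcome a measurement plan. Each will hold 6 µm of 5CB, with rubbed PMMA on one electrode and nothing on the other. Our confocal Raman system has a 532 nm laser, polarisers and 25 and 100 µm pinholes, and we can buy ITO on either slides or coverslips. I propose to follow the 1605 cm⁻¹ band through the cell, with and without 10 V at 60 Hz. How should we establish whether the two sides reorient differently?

The most important decision is to divide every spectrum by its own 625 cm⁻¹ intensity. Raw off/on ratios in this cell are much larger at the PMMA than towards the bare ITO, which looks like different anchoring. Yet the gap is mostly optical and largely vanishes after that division. Switching changes the amount of signal collected, possibly because the changing refractive index moves or distorts the focus.

Buy the 0.15 mm coverslips and measure through one. Millimetre glass loses most of the signal and makes depth resolution several times worse, while a coverslip reduces that aberration. Use the 25 µm pinhole, as the 100 µm one cannot separate PMMA from 5CB.

Spin-coat about 0.5 µm of PMMA from ethyl acetate containing 0.326 mM [Fe(bipy)₃](BArF)₂, and rub it. The maximum of this marker's 1486 cm⁻¹ band will define zero depth.

Set the polarisation along the rubbing and run repeated depth scans with the field off and on. From each spectrum, take S near 1605 cm⁻¹ and N at 625 cm⁻¹. At each depth, calculate

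R = (S_off/N_off)/(S_on/N_on).

Next, check the reference. It is constant under in-plane rotation of the polarisation, but its insensitivity to field-induced tilt is unproven. Integrate it over depth in both states and do the same for the marker, which also loses intensity on switching. If the 625 cm⁻¹ signal changes proportionally much more, validate another reference.

Compare only resolved positions within the 5CB, since two foci sampling the same material will agree whatever the anchoring. For initial ordering, use S_off/N_off, and expect it to be lower towards the bare electrode.

Estimate the noise from your repeats, and report that the sides reorient differently only if their R values differ by more than that.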